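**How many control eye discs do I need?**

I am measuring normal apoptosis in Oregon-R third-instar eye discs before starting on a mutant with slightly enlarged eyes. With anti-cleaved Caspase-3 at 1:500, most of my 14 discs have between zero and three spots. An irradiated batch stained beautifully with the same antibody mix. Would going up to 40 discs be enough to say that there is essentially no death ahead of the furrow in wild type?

**Best answer**

Use those extra larvae for an anti-cleaved Dcp-1 stain. Caspase-3 antibody can overlook cells dying in normal eye discs, and 40 discs would share whatever bias your first 14 have. The irradiated batch cannot settle this, because an antibody can label induced death brightly and still miss the baseline. That matters for your mutant, since you could not see a reduction in death that you never detected.

Dcp-1 may show a band of apoptotic progenitors immediately ahead of the furrow. Support for this is thin, and in some hands normal discs are almost blank with Dcp-1 too. Nobody knows why, so find out how your Oregon-R behaves.

1. Split sibling discs between two tubes, as both primaries come from rabbit. Use Caspase-3 in one and anti-cleaved Dcp-1 (Cell Signaling, Asp216) in the other, beginning at 1:200.
2. Include phalloidin to show the furrow. Collect confocal stacks and examine the strip just in front of it.
3. Make maximum projections and draw around the eye field anterior to the furrow. Including the entire disc would dilute a narrow band.
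4. Set a threshold that picks out labeled cells. Leave it and the microscope settings unchanged throughout the Dcp-1 series, including the mutants.
5. Calculate each disc's apoptotic index as Dcp-1-positive pixels in the outline divided by all pixels in the outline. This describes labeled area and is not a death rate.
6. If you get signal, knock down *reaper*, *hid* and *grim* together with *optix*-GAL4. A specific signal should drop almost to zero.

Give the marker, the position of any labeling and the index in your write-up. For now, say only that Caspase-3 labeled few cells and may underdetect normal apoptosis. Should Dcp-1 also come out nearly empty, that proves neither failed staining nor absence of death. Write, "Little apoptosis was detected with either marker under these conditions."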